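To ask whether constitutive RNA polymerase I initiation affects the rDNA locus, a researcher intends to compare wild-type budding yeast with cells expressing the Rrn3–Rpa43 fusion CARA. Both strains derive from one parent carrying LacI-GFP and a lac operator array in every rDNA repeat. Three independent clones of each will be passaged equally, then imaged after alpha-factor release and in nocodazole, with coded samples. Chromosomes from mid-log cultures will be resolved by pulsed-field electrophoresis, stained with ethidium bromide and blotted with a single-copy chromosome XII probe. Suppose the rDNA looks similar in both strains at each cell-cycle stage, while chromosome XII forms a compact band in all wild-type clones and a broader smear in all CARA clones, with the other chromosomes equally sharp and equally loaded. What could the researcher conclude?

Pulsed-field electrophoresis separates whole chromosomes by size, and the length of chromosome XII depends strongly on its number of 9.1 kb rDNA repeats. A compact band indicates similar array lengths across a population, whereas a smear indicates varied lengths. The single-copy probe identifies the chromosome independently of repeat number, and the sharp, equally loaded other chromosomes argue against degradation or overloading. Imaging reports gross organization and can miss such length variation.

Could the operator arrays be responsible? Both strains carry the same arrays and LacI-GFP and were passaged equally, yet every wild-type clone retains a compact band. The tags therefore do not appreciably destabilize the locus themselves. A tag-dependent effect would require a specific interaction with CARA that nothing here suggests, and CARA would still be the cause of the difference between these strains.

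The researcher can conclude that, in this background, CARA makes rDNA copy number more heterogeneous, consistent with increased repeat gain and loss, without visibly altering rDNA organization at the cell-cycle stages examined.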